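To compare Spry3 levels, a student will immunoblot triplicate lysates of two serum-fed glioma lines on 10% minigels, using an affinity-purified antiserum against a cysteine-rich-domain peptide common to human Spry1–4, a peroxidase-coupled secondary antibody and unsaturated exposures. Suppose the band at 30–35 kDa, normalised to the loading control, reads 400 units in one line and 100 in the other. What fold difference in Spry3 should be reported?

I'll follow the protein from cell to band. Each lysate contains whichever Sprouty proteins that line makes, and serum-driven ERK signalling induces Spry2 and Spry4 in particular, while Spry3 is often scarce. Extraction could lose some membrane-associated protein, but identical SDS lysis should make that minor beside a fourfold difference.

On the gel, Spry3 runs at roughly 31 kDa and the other three at roughly 32 to 35 kDa, with phosphorylation broadening the bands. I can't expect a 10% minigel to separate them reliably. The antiserum then recognises a peptide shared by all four, and affinity purification cannot remove that cross-reactivity. Unsaturated exposure and normalisation simply give me an accurate measure of the combined signal.

For 400 versus 100 to represent Spry3, it would have to dominate both bands, or the others would have to change in proportion. I have no reason to assume either, and Spry3 could be equal, reversed or absent.

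I would report no fold difference for Spry3, only fourfold greater pan-Sprouty immunoreactivity at 30–35 kDa. The student needs an antibody against a unique Spry3 region, validated by knockdown or knockout, or targeted mass spectrometry of Spry3-specific peptides.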